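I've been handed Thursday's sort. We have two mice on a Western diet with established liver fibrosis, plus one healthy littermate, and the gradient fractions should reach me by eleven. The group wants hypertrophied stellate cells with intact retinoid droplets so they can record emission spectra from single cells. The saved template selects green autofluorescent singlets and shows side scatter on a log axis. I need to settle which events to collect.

My instinct says more scatter, more droplets. But the highest-scatter green cells mostly come out opaque, with no separate droplets, and rerunning them would only tell me they're green. So I need a scatter ceiling, with the medium band going into my tube. I'll change the axis to linear to see the bands, and use 561 nm scatter if available. The cutoff isn't well established across sorters, so I'll test-sort both bands and check under the microscope where opaque cells take over. I'll warn the group that about half will be usable.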